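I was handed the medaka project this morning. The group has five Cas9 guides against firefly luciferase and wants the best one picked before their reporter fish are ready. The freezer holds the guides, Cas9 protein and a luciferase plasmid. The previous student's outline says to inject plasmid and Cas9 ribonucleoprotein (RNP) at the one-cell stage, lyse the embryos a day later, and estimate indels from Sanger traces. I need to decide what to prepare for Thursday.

My target sits on an injected plasmid. Much of that probably stays unedited in the cytoplasm, so whole-embryo lysis could bury real indels under intact copies. I need nuclei first. I'll homogenize dechorionated embryos on ice, pellet the homogenate, and spin the resuspended pellet through 1 M sucrose twice (5,000 × g, 8 minutes, 4°C) before extracting DNA. I'll also inject about twice our genomic RNP dose. This rests on limited zebrafish evidence and is untested in medaka, so I'll clone a proven endogenous target and compare plasmid and genomic editing in the same nuclei.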